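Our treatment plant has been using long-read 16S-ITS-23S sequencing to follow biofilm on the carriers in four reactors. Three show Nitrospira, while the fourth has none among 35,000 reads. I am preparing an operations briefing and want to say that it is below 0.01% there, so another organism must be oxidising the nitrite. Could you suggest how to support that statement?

Nitrite is still being oxidised, and only a long-amplicon zero argues against Nitrospira. These profiles can omit a genus exceeding 10% of the community while detecting it next door, so 35,000 reads cannot justify your limit.

Check the same extract by Nitrospira and total bacterial qPCR, with independent primers, known positives and extraction blanks, since not every lab sees such losses. Signal well above the blanks means sequencing missed it. Otherwise, cite the validated qPCR limit as a fraction of 16S copies. For now, tell operations its abundance is unknown.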